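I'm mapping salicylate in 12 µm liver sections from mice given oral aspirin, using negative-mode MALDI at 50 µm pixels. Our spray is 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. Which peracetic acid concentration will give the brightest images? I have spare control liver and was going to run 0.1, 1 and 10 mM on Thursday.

Center Thursday's run on 5 mM, alongside 0, 2, 3.5 and 7 mM. Your tenfold ladder misses the narrow useful range: 1 mM achieves little, and 10 mM already suppresses salicylate.

Spray each mixture over triplicate dried droplets of 1 mM salicylate on control liver. Compare mean m/z 137.02 intensities with plain matrix, then examine those sections under polarized light, because stronger signal accompanies finer, more even crystals. Pick a smooth coating with a reproducible gain, going lower if tied. Evidence for the exact optimum is thin, which is why the neighbors matter.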